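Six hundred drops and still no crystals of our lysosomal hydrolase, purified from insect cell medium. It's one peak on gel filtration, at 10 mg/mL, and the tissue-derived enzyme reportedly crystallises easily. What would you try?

My best bet is that you've purified the secreted precursor, whereas the tissue enzyme was matured in lysosomes. Flexible propeptides can prevent crystallisation despite clean gel filtration. Compare yours with the published form by reducing gel and N-terminal sequencing. If the mature form has disulphide-linked chains, check by mass spectrometry that reduction separates them, since a modest gel shift alone doesn't prove cleavage.

If it's unprocessed, try pH 4 to 5 for autoactivation, or limited proteolysis with trypsin or cathepsin L at 1:1,000 to 1:100 by weight. Follow a time course by gel and activity, then inhibit, repurify and rescreen, including acidic conditions. Remove any tag too.

If it's already mature, tackle the glycans. Insect core fucosylation can block enzymatic removal, so express with kifunensine and trim with Endo H. Failing that, add an active-site inhibitor or microseed with crystals of the tissue enzyme.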